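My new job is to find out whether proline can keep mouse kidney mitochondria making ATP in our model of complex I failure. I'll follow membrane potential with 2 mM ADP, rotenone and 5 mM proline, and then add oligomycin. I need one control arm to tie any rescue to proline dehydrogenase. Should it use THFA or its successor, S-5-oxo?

This control argues by removal: take away the enzyme's activity and see whether the benefit goes too. But adding a drug isn't the same as removing an activity. If the drug is feeble in the tissue at hand, the benefit persists and seems to come from somewhere else.

What would I make of a rescue that survived my control? I'd probably call it some nonspecific protection by proline, and lose the real mechanism.

So I need to choose on performance in kidney. S-5-oxo at 10 mM inhibits proline respiration in mouse liver mitochondria, yet kidney respiration goes on essentially as before, for no known reason. Membrane potential might pick up a weak effect, but I can't build a control on that, or clear the enzyme if nothing happens. THFA works in both organs.

I'll use THFA at 2, 5 and 10 mM, always against 5 mM proline because the two compete. Hyperpolarization on adding oligomycin will mean that ATP synthase was running forward, and depolarization that it was reversed. If the rescue runs through proline dehydrogenase, THFA should push that response back to the one I get without proline.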